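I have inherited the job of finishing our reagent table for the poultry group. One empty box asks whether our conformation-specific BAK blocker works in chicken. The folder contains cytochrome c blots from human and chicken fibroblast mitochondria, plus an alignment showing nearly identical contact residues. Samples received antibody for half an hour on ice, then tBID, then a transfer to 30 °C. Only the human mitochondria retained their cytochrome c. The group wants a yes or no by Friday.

What catches my eye is that the chicken samples were never warm with antibody until tBID was already there. If chicken BAK binds slowly, most of it was still free, and activation could have destroyed the epitope first. The human lanes only tell me the antibody is good. Nor does the alignment guarantee fast binding. A nearby loop might have to move aside, although that is just a hypothesis.

So I need to let binding happen warm, ahead of the trigger. I'll split each species' mitochondria between ice and 30 °C, allow 30 minutes with 5 µg antibody per 50 µL, and then add tBID. I also need equally warmed tubes without tBID, with and without antibody, in case warmth alone causes leakage.

Before triggering, I'll take aliquots for a native gel, where shift and protection should rise together. If protection is partial, I'll lengthen the incubation until binding plateaus, then raise the concentration, since waiting cannot improve equilibrium occupancy. For now the box says "inconclusive," and Friday's answer will state the temperature.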